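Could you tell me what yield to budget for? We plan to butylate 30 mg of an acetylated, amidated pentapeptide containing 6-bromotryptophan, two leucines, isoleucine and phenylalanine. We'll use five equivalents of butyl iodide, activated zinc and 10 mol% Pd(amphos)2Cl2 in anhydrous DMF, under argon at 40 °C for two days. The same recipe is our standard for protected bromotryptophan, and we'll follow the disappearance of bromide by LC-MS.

You are carrying a solvent over from a small, soluble substrate to a larger one that may dissolve much less readily. When a reactant stays partly solid, the catalyst has less of it to work on, which probably lets unwanted pathways claim a greater share.

With capped ends and only hydrophobic side chains, your peptide is a likely case. If it dissolves poorly, expect a stalled reaction, substantial debromination and a low yield, possibly almost none. Your monitoring would also flatter the result, because bromide disappears whether it gains a butyl group or just a hydrogen.

I would change the solvent before committing the 30 mg. DMSO dissolves these peptides and the coupling tolerates it, but a DMF-rich mixture does better than DMSO alone. Start with anhydrous 3:2 DMF/DMSO, confirm dissolution at your working concentration, and degas with argon for 30 minutes. If you can spare the material, try 3:1 alongside, since the ratios rest on very little evidence. Integrate product, bromide and the debrominated peak separately at 220 nm. The last lies 78 Da below the bromine-79 starting material. A good run shows 80–90% product and under 10% debromination, but base your budget on the pilot.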